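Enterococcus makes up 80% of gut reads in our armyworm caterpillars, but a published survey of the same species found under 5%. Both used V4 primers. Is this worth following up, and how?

Yes, it's worth a modest follow-up, though the difference itself is unsurprising. Enterococcus often dominates armyworm guts, especially in lab colonies on artificial diet, while field larvae vary widely. My first bet is diet or rearing history, followed by instar and whether the gut contents were included.

Methods could also contribute. Enterococcus is underrepresented without bead beating, and chloroplast reads can swamp leaf-fed samples. Check the survey's methods, then run its raw reads through your pipeline, removing chloroplasts and mitochondria from both datasets. Look at your blanks and individual larvae too.

Next, measure abundance, because 80% could mean a thriving population or very little else. Take about ten weighed guts and run total 16S and Enterococcus qPCR, or plate tenfold dilutions on bile esculin azide agar for 24 to 48 hours at 37 °C. Millions of cells per gut would indicate a substantial population.

If numbers are high, split siblings between artificial diet and host leaves, using several containers per diet. Sample 15 to 20 larvae per diet at the same instar, along with their food. Persistence across diets and moults, well above levels in the food, would justify looking at field larvae and testing effects on the host. Otherwise, I'd report it as a likely rearing effect and move on.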